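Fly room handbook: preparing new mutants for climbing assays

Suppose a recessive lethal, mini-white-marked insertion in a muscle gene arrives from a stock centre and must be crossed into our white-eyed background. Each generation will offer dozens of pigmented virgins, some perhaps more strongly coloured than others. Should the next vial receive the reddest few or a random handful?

1. Use neither shortcut. A second insertion can separate out and give darker eyes, so picking red can lose the allele and pooling can mix lines.
2. Backcross females for at least six generations, keeping each shade separate. Compare flies matched for age and sex, since both affect pigment.
3. Run single-fly PCR across the transposon–gene junction, which identifies the locus. Include transposon-internal and genomic reactions, and both parental strains.
4. Do not choose by lethality, because both lines can be homozygous lethal.
5. Keep the junction-positive line, whether pale or dark.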